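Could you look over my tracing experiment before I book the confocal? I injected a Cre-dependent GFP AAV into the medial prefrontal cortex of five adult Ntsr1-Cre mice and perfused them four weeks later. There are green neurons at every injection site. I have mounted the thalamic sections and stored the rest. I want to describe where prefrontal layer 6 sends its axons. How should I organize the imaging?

Find out which layer those green neurons occupy before choosing where to image. Counterstain for calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). The gap between the calbindin and Ctip2 bands is layer 5a.

Ntsr1-Cre earned its layer 6 reputation in primary cortex, and prefrontal results differ between labs. GN220 can label relatively few layer 5a neurons that densely innervate the nucleus accumbens, with none in layer 6. A line listed as GN209 labels mainly layer 6 corticothalamic neurons, plus scattered layer 5 cells. Whether founder line causes this difference is untested, so confirm which you have and then check your own tissue.

Bring out the stored sections, because thalamic slides alone could miss a strong projection. Immunostain GFP to reveal thin axons, and survey the brain every 300 micrometers. Image both mediodorsal thalamus and accumbens, outlining the latter with calbindin. Count labeled cell bodies before interpreting an empty thalamus, since sparse labeling can also produce one. If layer 6 proves unlabeled, FoxP2-Cre suits your question better.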